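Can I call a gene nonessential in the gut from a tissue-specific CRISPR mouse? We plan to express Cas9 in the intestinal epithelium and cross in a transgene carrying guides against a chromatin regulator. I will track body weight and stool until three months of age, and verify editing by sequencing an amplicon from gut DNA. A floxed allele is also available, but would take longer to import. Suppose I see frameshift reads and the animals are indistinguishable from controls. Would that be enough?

Sequencing an amplicon and then weighing the mice is the usual route, but finding frameshifts only shows that some cells were edited. Whole crypts may keep a working copy, and a healthy mouse with those crypts cannot tell you that losing the gene everywhere is harmless.

The known example uses Cre. When Lsd1 is deleted throughout the mouse intestinal epithelium with Villin-Cre JAX 021504, the animals gain weight poorly and most develop diarrhea. With a Villin-Cre line that leaves patches undeleted, they can look healthy, probably because the spared crypts compensate. It isn't established that this carries over to your gene or to Cas9, so I would handle it this way.

1. Pin down the exact Cas9 and guide lines, by stock number or allele, before breeding the cohort. Do the same for any Cre driver you bring in.

2. Stain for the target protein in sections along the small intestine and colon, with littermates that lack Cas9 as controls. Look for patches of crypts that are still positive. Put most of your effort here, since it determines what the weights mean.

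3. If patches remain, describe a healthy result as tolerance of partial loss. You can still use those animals to study local defects in the crypts that lack the protein.

4. Results differ from lab to lab, so test whether the deletion system matters in your hands. Import the floxed allele and pair it with a driver that passes the same staining. Raise small cohorts of those mice and your CRISPR mice side by side, each with littermate controls, and compare weight and stool from 2 to 12 weeks. If only one group falls behind, the choice of system matters, whatever the explanation.

Use a system that clears the protein from the entire epithelium, and save the word "nonessential" for mice that thrive after that.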